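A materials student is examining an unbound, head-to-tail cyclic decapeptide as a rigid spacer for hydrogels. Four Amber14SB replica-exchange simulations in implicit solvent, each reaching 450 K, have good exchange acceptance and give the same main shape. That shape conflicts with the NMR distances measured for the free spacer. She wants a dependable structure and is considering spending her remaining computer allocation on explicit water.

**Do the four matching runs show that the solvent is at fault?**

No. Changing a ring's shape can require simultaneous flips of adjacent ψ angles, and every repeat meets that same obstacle. Good acceptance shows that temperatures swap, which can happen while backbones stay frozen. Explicit water may cost up to a hundredfold more without helping.

**How can she identify the cause?**

She should check whether the torsions separating her clusters cross back and forth, then extend the ladder upward until they do. Loss of the main shape at 300 K points to a kinetic trap. She should also try another sampler and Amber96 ψ terms, one change at a time. Only dominance despite reversible crossings implicates the model's equilibrium preferences.

**How should she choose a structure?**

She should run Amber96 and Amber14SB, each with replica exchange and simulated tempering, and merge equal numbers of equilibrated 300 K frames. After backbone alignment, she applies HDBSCAN to the principal components holding 80% of the variance and takes the largest cluster's centroid. Wrong shapes tend to be specific to a protocol, whereas the native shape accumulates. The merged fractions are not equilibrium probabilities.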